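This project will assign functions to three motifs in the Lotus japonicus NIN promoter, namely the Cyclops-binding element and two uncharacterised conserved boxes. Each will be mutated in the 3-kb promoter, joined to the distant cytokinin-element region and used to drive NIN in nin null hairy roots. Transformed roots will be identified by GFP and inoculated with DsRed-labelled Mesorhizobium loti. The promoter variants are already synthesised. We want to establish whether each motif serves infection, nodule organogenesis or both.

The natural first choice would be a convenient 1-kb enhancer fragment, accepted once it gave some nodules. We will not base the series on it. That fragment restores infection threads fairly well but yields infected nodules only about half as often as a 5-kb fragment. It also makes the Cyclops-binding element appear essential for nodules that can form without it when the enhancer is longer.

All variants will therefore carry about 5 kb, comprising the 472-bp core with roughly 2.4 kb of upstream and 2.2 kb of downstream sequence. This length is a working choice, since the minimum is unknown.

We will calculate three separate outcomes by dividing the number of root systems with root hair infection threads, any nodules or infected nodules by the number of transgenic root systems scored. The intact construct must approach wild type on each before mutations are interpreted. Total nodules minus infected nodules will give the uninfected count, which sections will confirm.

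Any mutation that abolishes both processes will be retested with a longer fragment. Conclusions will be limited to the transgene until the endogenous site is tested.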